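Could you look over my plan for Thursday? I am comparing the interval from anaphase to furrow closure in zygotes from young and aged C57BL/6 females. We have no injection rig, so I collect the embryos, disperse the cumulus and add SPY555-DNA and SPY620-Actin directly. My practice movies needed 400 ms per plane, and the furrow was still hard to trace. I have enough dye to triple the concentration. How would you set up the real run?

Save the extra dye and take off the zona pellucida before staining. Small dyes might be expected to pass freely through this porous layer, yet mouse zygotes reportedly label much more strongly once it has been removed. More dye or light could alter the very interval you want to measure.

Treat both age groups alike, using these amounts as starting values.

1. Place a few cumulus-free zygotes in acid Tyrode's solution. Keep them in view and lift them out as soon as the zona disappears.
2. Pass them at once through several drops of KSOM. They will now be fragile and sticky, so handle them gently.
3. Stain for 1.5 hours in 500 µL KSOM containing 1:1,000 SPY555-DNA and 1:2,000 SPY620-Actin. Use 37°C and humidified 5% CO₂, with no oil overlay.
4. Wash into medium with both dyes at 1:1,500 each. Load the chamber in that medium before covering it with mineral oil.
5. Choose new exposures on spare zygotes prepared this way. Your 400 ms setting came from intact embryos and may now saturate the camera while delivering needless light. Leave headroom for condensed chromosomes.
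6. Follow mitotic timing and cleavage in unstained intact and unstained zona-free controls. A delay in the latter points to the removal procedure, while a further delay in stained, imaged embryos points to dye or light.

Only one laboratory's qualitative observation supports the improvement. Its size is unknown, and it could come from either the loss of the zona or the acid. To check it, stain intact and stripped siblings together and image them at identical, unsaturated settings. In each channel, calculate gain = (zona-free intensity − background) / (intact intensity − background).

If a later procedure requires the zona, you will need to accept weaker labeling or arrange to inject a reporter mRNA elsewhere.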